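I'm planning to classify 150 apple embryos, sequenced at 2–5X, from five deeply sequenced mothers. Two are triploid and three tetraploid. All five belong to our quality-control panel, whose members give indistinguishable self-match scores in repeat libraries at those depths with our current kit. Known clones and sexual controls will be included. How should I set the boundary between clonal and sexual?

Any boundary shared among families risks excluding true cases that depart from the norm. In maize, insisting that every fertile descendant carry a candidate fertility mutation can discard the right gene, because a few plants owe their fertility to another. The corresponding danger in apple is a genotype that mismatches its own DNA unusually often, for unknown reasons, making its clones seem outcrossed even under matched ploidy and processing.

Such a mother reveals herself through low-scoring shallow replicates, and each of yours agrees with the pool. Shared cutoffs are therefore appropriate. Fit fifth-percentile quantile regressions to the pooled replicates and known clones, testing coverage and control type as predictors. Score homozygous and heterozygous sites separately, with at least 50 of each, and call embryos that pass both probable clones.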